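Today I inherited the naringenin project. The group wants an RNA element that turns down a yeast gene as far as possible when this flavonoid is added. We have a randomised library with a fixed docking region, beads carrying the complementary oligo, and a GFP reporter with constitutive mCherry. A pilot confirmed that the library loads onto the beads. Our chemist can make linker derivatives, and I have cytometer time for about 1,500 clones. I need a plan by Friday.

My first thought is Capture-SELEX, since release from the oligo rewards a change of shape. But an RNA has to dock before it can be released. Any aptamer that uses the docking region in its own fold goes out with the wash, however well it regulates. A ligand column can keep those molecules, although it does nothing to favour switching. I am after the single best clone, so I need both.

I'll check that coupling leaves naringenin's binding groups exposed, since otherwise capture alone is the sensible route. Then I'll split the library and keep the arms apart.

The capture arm gets about seven rounds, with five-minute elutions at roughly 100 µM ligand. I'll stop after two clear rises in elution, because one sequence can take over quickly.

The column arm gets about ten rounds of preclearing on blank resin, binding to naringenin resin, washing with twelve column volumes and eluting at roughly 500 µM. Once it enriches, I'll wash harder, and counter-select if nonspecific retention grows. I'll freeze every round, since lowering the eluting concentration can cost me good switches.

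Depending on the curves, capture rounds five and seven and column rounds six, eight and ten go into the reporter's 5′ UTR. After presorting for expression without ligand, I'll measure about 100 clones from each. The score is GFP/mCherry without ligand divided by GFP/mCherry with it.

The next decision matters most. When capture hits start repeating, all remaining wells go to late column pools, even if their medians sit near one. A 95% chance at frequency f needs about 3/f clones, so 900 covers one in 300. Low read counts won't disqualify anything.

I'll retransform outliers, check dose response and specificity, and vary each winner's closing stem in length and stability. Evidence on how often columns win is thin, so I'll also test whether my column hits hybridise to the oligo. That tells me whether capture could have found them.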